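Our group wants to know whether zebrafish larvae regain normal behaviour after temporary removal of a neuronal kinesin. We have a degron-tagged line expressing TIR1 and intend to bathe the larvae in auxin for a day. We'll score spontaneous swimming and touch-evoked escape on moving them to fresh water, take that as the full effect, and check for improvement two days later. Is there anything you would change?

Degraded protein has to be made again, and the functions that depend on it can respond late. Your larvae therefore may not be at their worst on entering fresh water. In C. elegans depleted of kinesin-1, swimming can fail during washout while crawling recovers. This is not established in fish, where faster protein recovery might change the outcome, so check directly.

Begin with a shorter bath, bearing in mind that too brief a pulse may show no defect. Blot the kinesin and score both behaviours at transfer and 24 and 48 hours later, even if one initially looks normal. Include untreated siblings and pulsed TIR1-only larvae of the same age, and if they decline, resolve that first. If only the pulsed degron larvae worsen, map onsets under continuous auxin at that stage.

Read washout as recovery if the protein returns and nothing worsens, and suspect lasting damage if a defect outlasts its return. If the protein stays low, call nothing irreversible and try a shorter bath or lower dose.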